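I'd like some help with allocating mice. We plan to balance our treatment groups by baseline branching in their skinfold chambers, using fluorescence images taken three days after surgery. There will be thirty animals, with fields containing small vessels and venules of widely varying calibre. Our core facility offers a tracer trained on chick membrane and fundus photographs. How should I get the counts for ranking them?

Notice that the facility's tool was tuned on one sort of material and would be judging another. Predictions made that way tend to inherit the first material's properties. Swabs and contact plates recover similar numbers of bacteria from steel, for example, but carrying that expectation to copper greatly overestimates swab recovery, probably because injured cells die in handling.

Your tracer may similarly impose familiar vessel sizes on the largest venules. Mice with broad vessels would then rank as highly branched, and you would balance the wrong trait.

Whatever the exact reason, this tool can trace one thick chamber vessel as a network and count individual junctions repeatedly. Totals can reach about ten times a human's even when lengths match and overlays look good. Choose pilot images spanning your vessel widths, mark junctions before seeing the overlays, and inspect the widest vessels first for internal cross-links and duplicate markers. If these are common, have one person count all thirty, allowing about six hours at one image per mouse.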